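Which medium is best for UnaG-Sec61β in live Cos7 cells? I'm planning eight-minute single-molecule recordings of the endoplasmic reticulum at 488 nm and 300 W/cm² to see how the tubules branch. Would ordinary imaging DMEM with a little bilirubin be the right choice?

Add glucose oxidase (560 µg/mL) and catalase (400 µg/mL) along with bilirubin (300–1000 nM), in phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES, pH 8. Oxygen shortens the flashes, and blinking carries on when you remove it. Isolated UnaG turns off roughly fivefold more slowly, though the live-cell gain is unquantified. Prolonged light at your intensity stops unprotected Cos7 cells moving, but in this medium they survive over 3 hours after exposures like yours. Check their health against unilluminated cells in both media, and use the full mixture.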